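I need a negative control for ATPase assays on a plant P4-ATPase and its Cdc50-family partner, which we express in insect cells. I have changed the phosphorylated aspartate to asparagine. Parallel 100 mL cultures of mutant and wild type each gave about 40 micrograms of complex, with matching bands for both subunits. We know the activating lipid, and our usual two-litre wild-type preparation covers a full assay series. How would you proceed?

Grow the usual two litres of your aspartate mutant and use it as the control.

This substitution causes trouble when it lowers expression of the pump and its partner, as D560N does for Drs2p–Cdc50p in yeast. The preparation is then short of both the complex and any contaminants attached to it, and a dephosphorylation mutant such as Drs2p E342Q serves better. That behaviour need not carry over to other pumps or hosts. Your equal culture volumes gave equal amounts of complex with both subunits present, so you have no reason to make another construct.

1. Grow two litres each of mutant and wild type under the pilot conditions. The required mutant volume is the wild-type volume divided by the relative yield, and your relative yield is one.

2. Purify them in parallel with the same buffers, amount of resin and elution volume. Use separate resin so that active enzyme cannot carry over into the control.

3. Run equal volumes of the eluates on a gel and quantify the complex, as you would for any new batch.

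4. Assay both preparations in replicate with and without the activating lipid, holding detergent, other lipids, ATP and temperature constant. Include a blank without protein, and stay within the linear part of the time course.

5. Subtract the rate without activator from the rate with it, and divide by the amount of complex. Wild type should show a clear increase, whereas the mutant should show none.

6. Compare the unstimulated rates per volume of eluate. A similar residual rate in both points to a contaminating ATPase, which is possible even with a clean gel.

7. If you have a deletion strain that the wild-type complex rescues, confirm that the mutant fails to do so.

With matching protein, similar background and no lipid response in the mutant, you can assign the stimulated hydrolysis to your flippase.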